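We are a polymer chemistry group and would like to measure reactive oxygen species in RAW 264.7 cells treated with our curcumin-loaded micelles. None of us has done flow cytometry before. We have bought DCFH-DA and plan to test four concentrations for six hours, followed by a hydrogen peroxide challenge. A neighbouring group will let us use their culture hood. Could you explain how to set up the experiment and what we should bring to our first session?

Treat the cells, load the dye, then add peroxide. Curcumin fluoresces in the same green channel as the dye, so you need a dye-free sample at every micelle concentration to subtract its background.

Ask your neighbours for help with culture, book a cytometer operator, and start with a small pilot:

- Seed 200,000 cells per well in 12-well plates the day before.
- Treat for six hours, then wash twice.
- Load 10 µM DCFH-DA, freshly diluted from DMSO stock into serum-free medium, for 30 minutes at 37°C in the dark.
- Wash, then add fresh peroxide in HBSS for 30 minutes, trying 100, 250 and 500 µM.
- Gently scrape into cold PBS, pellet, and resuspend in 400 µL. Add a dead-cell stain such as DRAQ7 and run within an hour.

Include unstained cells, dye alone, dye plus peroxide, and heat-killed cells with only DRAQ7. For the full experiment, add empty micelles and free curcumin, and repeat on three separate days.

Bring filtered samples in the operator's preferred tubes, on ice under foil, plus spare buffer and a sample list. Record 10,000 live single cells each and compare median green fluorescence, which reflects general oxidative activity.

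If curcumin swamps the signal, switch to CellROX Deep Red, with DAPI as the dead-cell stain.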